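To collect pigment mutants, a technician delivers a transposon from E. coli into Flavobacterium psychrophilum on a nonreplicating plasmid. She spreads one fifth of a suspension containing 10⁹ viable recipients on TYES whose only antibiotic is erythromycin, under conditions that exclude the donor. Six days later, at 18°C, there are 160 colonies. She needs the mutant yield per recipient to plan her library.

Every count on selective agar is the sum of cells that gained the marker and cells that grew without it. With R viable recipients, a plated fraction s, a mutant frequency m and B background colonies, the expected count is

C = sRm + B.

Hence m = (C − B)/(sR), which reduces to the ordinary ratio when B is negligible.

In this organism, B can reach hundreds on tetracycline TYES after 6–7 days, which is the reason to move tetQ vectors to gentamicin selection. Her plates contain erythromycin alone, so tetracycline leakage cannot contribute. Six days is also within the normal 5–7 days for erythromycin-selected transposon mutants. She has no reason to change markers.

The usual calculation gives

m = 160/(0.2 × 10⁹) = 8 × 10⁻⁷ per recipient.

Plating the whole suspension should thus supply about 800 colonies. She can divide her desired library size by 800 to estimate how many matings to prepare, then restreak and verify the mutants she keeps in the routine way.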